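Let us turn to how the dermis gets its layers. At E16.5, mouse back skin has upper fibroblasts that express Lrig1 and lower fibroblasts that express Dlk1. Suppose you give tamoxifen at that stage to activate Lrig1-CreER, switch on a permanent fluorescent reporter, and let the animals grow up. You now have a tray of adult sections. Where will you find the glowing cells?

You probably said the upper dermis, but the answer depends on how well recombination worked. With sparse induction, you see chiefly arrector pili and dermal papilla. With efficient induction, you also see papillary fibroblasts, plenty of dermal sheath cells, reticular fibroblasts and the odd Sca1+ cell amid the fat. The simple prediction misses an entire layer. Weakly expressing cells might recombine, or cells might mix later; we don't know. The evidence is limited, so measure the labelled fraction of each compartment in a pilot litter, and never make reticular dermis your negative control.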